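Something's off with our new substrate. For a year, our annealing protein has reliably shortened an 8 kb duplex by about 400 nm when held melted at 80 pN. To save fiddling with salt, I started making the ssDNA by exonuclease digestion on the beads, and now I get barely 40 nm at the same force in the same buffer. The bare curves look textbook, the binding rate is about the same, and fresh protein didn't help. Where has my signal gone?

Your signal probably left with the complementary strand. Force-melting usually leaves it attached but slack. If your protein couples the strands, each carries 40 pN and stretches less, without any compaction or base pairing. Read x(80 pN) − x(40 pN) off your bare ssDNA curve: expect about 0.05 nm/nt, or 400 nm over 8 kb. That match favours load sharing without proving it. The remaining 40 nm may reflect binding alone.

1. Run the old substrate with the same protein aliquot to confirm that 400 nm returns.

2. Fully peel and flush away its second strand, which should reduce the signal to about 40 nm.

3. To test annealing, add complementary DNA to a digested, protein-coated tether at about 30 pN, where duplex is stable, starting with a few nanomolar of long strands or tiled 60-mers. Shortening beyond noncomplementary and protein-free controls supports annealing. If nothing happens, free strands may be too dilute.

The melted duplex remains useful for binding kinetics. Measure compaction on the digested substrate at several lower forces, since tension suppresses it.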